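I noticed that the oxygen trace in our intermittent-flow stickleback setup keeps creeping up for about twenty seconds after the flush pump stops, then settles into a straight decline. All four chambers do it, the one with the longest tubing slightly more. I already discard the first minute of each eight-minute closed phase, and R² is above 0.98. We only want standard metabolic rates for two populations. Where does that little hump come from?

The hump is almost certainly mixing lag. When the flush stops, freshly oxygenated water is still working its way through the chamber and recirculation loop to the sensor, which also takes a few seconds to respond. Longer tubing adds delay, just as you see.

It's normal and won't affect your standard metabolic rates. Discarding the first minute clears it comfortably and leaves seven minutes of straight decline. For reassurance, refit a few cycles from the chamber with the longest tubing with 90 seconds discarded, and the slopes should barely move.

Just include each loop's tubing in that chamber's volume, spread both populations across all four chambers, and carry on.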